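Co-transfection is supposed to make each cultured cell express a full set of plasmids. With three or more, many cells express only some, although they take up plenty of DNA, and nobody knows why. Counting by one marker therefore understates what a fully equipped cell produces. More generally, receiving a tool doesn't prove that it worked.

**Exercise**

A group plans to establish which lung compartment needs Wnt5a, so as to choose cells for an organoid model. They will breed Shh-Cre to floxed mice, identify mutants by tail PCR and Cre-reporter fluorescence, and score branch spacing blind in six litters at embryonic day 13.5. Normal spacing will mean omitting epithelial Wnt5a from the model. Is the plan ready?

**Solution**

The plan takes evidence of delivery as evidence of a complete effect, and unaffected cells make any effect look small. Inheriting Cre is like taking up DNA, the reporter is the lone marker, and cells with an intact Wnt5a allele are the partial expressers. This is a shared pattern, with no common mechanism implied. Sorting out the successes won't help here, since branching is scored in whole lungs, where intact cells can supply deleted ones. The group could thus omit a necessary source.

The plan needs amending. Shh-Cre can give normal lungs although the later Sox9-Cre reveals a Wnt5a branching defect, probably reflecting incomplete deletion. This isn't seen consistently across labs and must be checked. Add an in situ probe within the floxed exon during branching, and a second driver with Cre-only controls, allowing for Sox9 expression in cartilage precursors. Pending proof of near-complete loss, write: "No spacing defect was detected in Shh-Cre mutants at day 13.5; an epithelial requirement is not excluded."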